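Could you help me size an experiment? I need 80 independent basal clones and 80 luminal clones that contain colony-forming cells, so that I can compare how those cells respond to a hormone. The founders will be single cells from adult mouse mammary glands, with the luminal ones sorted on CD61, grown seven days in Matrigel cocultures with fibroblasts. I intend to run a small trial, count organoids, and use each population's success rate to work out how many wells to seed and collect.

Base the calculation on wells that give colonies when replated. An organoid count finds only about half the luminal wells with colony-forming cells (CFCs), but most of the basal ones. You would seed roughly twice the luminal wells you need and discard about half your usable luminal clones. Your hormone result would then describe only the visible ones.

Here is how I would run the trial.

1. Seed both populations and note which wells show structures at day 7.
2. Collect all the wells individually, whatever they look like. Digest with dispase at 5 mg/ml for 60–90 minutes at 37°C, then with 0.25% trypsin/EDTA for 3–4 minutes, and pipette the cells apart.
3. Move each suspension to an adherent culture with irradiated fibroblasts and mammary colony medium containing serum and EGF. Add 10 µM Y-27632 and incubate at 5% oxygen.
4. Read the colonies after 6–7 days, and check for each population how many positive wells had looked empty.
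5. Calculate f, the number of colony-yielding wells divided by the number assayed. Seeding 80/f wells gives 80 positive clones on average, so allow a margin for sampling error. Expect similar values of f for the two populations.
6. Tabulate CFCs per positive clone separately, corrected for any dilution, with the median and the full spread. Record how many wells gave a lone colony, since that could come from a founder that never divided.

The last step matters if you will split clones between hormone and vehicle. A typical positive basal clone has about seven times the CFCs of a luminal one, and outputs vary widely, so some clones may be too sparse to split.

If appearance and replating agree closely in both populations, you can collect by eye. If empty-looking wells contribute enough to change the comparison, as I expect, size the experiment from f, harvest every well, and let colony growth identify your positive clones.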